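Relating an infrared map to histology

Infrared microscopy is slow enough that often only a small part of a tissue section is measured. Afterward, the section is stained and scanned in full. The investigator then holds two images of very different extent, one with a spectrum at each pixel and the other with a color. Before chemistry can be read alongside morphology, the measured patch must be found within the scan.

Empty slide is empty in both images, and this is the one correspondence known in advance. Which spectral cluster belongs with which stain color is unknown, making mutual information (MI) attractive because it rewards any consistent pairing. Unfortunately, it also rewards tissue paired with glass. Since true agreement can be weak, a window mixing glass and tissue may outscore the right one, even with background as a separate class. The score itself must favor background meeting background.

1. Assign background the label 0 in each image. Threshold the integrated absorbance of the raw spectra, because scattering correction rescales empty pixels until they look absorbing. In the scan, estimate the glass color, subtract it in optical density space, and select near-white pixels.

2. Bring the images to one pixel size and apply k-means to the foreground, initially with eight spectral and ten stain clusters.

3. Tabulate joint label frequencies at every position and calculate MI, including label 0. Record b, the fraction of pixels that are background in both images, and m, the fraction that are background in exactly one.

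4. Choose the position with the highest restricted mutual information, RMI = MI + m·log(1−α) + b·log(1 + αm/b). Keep a single logarithm base and take the last term as zero when b = 0. Begin with α = 0.25. The penalty is then at most 0.42m bits, so small mask errors are tolerated, and pairings among tissue clusters remain free.

5. If rotation or scaling makes a full search too slow, score a coarse grid of transformations and repeatedly halve its spacing around the best candidates, leaving the images unchanged. Take each starting spacing from the peak width found by registering the map against itself.

Accept a location when internal structures coincide, m is small, and changing α or the cluster counts does not move it. If spectral background cannot be identified, the penalty merely discourages landing on glass, so fields with holes need close inspection. The approach is untested for serial sections and nonlinear deformation.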